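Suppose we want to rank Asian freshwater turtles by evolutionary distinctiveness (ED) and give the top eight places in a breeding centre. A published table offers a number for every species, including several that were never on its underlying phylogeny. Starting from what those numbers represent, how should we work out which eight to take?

Each branch of length L is shared among its n descendant species, giving ED = Σ(L/n) from root to tip. In turtles, this sum holds up on incomplete trees. An absent species has no path to sum, so its score is imputed, and can run high or low by method. Sorting both kinds together can therefore misassign places.

It follows that we should separate them and supply every path, using taxonomically complete dated trees. Since labs' findings differ, compare old and new scores within each kind. Then choose the eight by median ED across trees.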